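Field spectrometers are used to judge a crop's water status from reflected infrared light. Two with different mirrors or gratings can each give consistent readings yet disagree, possibly because stray light and background signal matter where the detector is weak. Consistency within one setup leaves the setup itself untested.

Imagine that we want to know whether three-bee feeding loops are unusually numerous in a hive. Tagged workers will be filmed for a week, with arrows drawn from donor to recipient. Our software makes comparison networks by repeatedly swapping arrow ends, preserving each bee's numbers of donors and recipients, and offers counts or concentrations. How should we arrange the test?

Here the setup is a run of swaps, and its readings are networks, each inheriting from the last. They may vary too little, making commonplace loops look remarkable. In some biological networks, even 10,000 give very different significance on rerunning, so the hive needs checking. Unlike an optical offset, this can't be calibrated away.

Use at least four runs with different random seeds, and compare their distributions and verdicts. Should they clash, add swaps before and between samples, and withhold a verdict if the clash persists. Choose the statistic in advance as well. Concentration, the loops' fraction of all connected trios, can contradict their count because swapping changes the number of trios. Compute both, but rest a claim of more loops on counts that hold up across runs.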